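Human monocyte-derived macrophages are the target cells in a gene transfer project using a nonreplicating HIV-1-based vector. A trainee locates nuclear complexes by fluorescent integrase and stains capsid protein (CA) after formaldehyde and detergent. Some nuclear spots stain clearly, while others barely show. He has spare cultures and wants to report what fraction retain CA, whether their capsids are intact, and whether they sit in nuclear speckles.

Question 1. Can he score the faint spots as having lost CA?

He cannot. CPSF6, a host protein, binds nuclear capsids and keeps antibodies away. Macrophages can display some nuclear CA while more remains concealed, so neither positive nuclear spots nor bright cytoplasmic ones prove that staining is complete. The remedy depends on the cell. HeLa-derived cells respond to either the competitor PF74 or methanol extraction, but SupT1 and primary CD4+ T cells need the two together. Macrophages require their own pilot.

Question 2. How should he establish and quantify the stain?

He should prepare four conditions: PF74, methanol, both and neither. After nuclear entry, live cells receive 15 µM PF74 or DMSO for 1 hour at 37°C. He then fixes them in 4% formaldehyde for 15 minutes and washes them. The methanol samples get 10 minutes in ice-cold methanol, and all are washed in PBS, blocked and stained.

He should verify that the marker withstands methanol, that PF74 clears CPSF6 from nuclear spots, and that extranuclear CA intensity stays constant. CPSF6 removal alone does not demonstrate access, so he must see whether methanol raises the signal further. Laboratories disagree over whether PF74 makes nuclear spots disappear in cell lines, so he should compare marker counts per nucleus with DMSO. He should then settle on the shortest pulse that unmasks effectively.

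Finally, he segments integrase spots in three dimensions, which retains the CA-negative ones, and divides each spot's mean CA intensity by the average of glass-bound virions in the identically stained DMSO sample.

Question 3. Can those samples also reveal integrity and location?

They cannot, because PF74 can drive complexes out of macrophage speckles, and in cell lines it can open capsids and expose viral DNA. Location, integrity, DNA exposure and native CPSF6 binding belong in parallel cultures without the drug. Integrity also needs higher-resolution imaging, since one bright confocal spot may contain several capsids.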